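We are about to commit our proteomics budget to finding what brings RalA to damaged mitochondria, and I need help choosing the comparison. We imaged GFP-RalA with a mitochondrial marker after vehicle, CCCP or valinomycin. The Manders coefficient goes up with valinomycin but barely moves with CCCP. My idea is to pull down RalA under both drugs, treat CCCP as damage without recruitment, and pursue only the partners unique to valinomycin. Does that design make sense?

First establish whether CCCP really lacks recruitment, or you may discard the very partners you want. Ral tends to ring mitochondria after valinomycin but form puncta next to them after CCCP. Manders coefficients can miss those puncta, and dividing by a local background ring can even suggest depletion.

Return to your images and plot line profiles across mitochondria for each treatment. If the peaks are displaced, segment RalA and mitochondria in all three conditions and measure the distance from RalA-positive pixels to the nearest mitochondrial edge. Repeat after randomly repositioning the RalA objects within the same region, since damaged mitochondria crowd around the nucleus. Compare observed minus randomized distances between conditions, using one mean per independent experiment.

If both drugs draw RalA closer, compare each pulldown with vehicle and prioritize shared partners. Proteins unique to one drug may then reflect the different arrangement or other drug effects. Use CCCP as your nonrecruiting control only if proximity is also unchanged and a potential-sensitive dye confirms that it worked. Nearness does not prove membrane insertion, so keep vesicle proteins among your candidates.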